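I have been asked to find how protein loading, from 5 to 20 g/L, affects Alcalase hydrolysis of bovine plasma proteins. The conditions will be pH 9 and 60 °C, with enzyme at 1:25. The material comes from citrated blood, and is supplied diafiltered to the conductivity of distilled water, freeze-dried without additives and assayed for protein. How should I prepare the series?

Weighing in more of a biological material usually means adding more of whatever came with it, and those extras can hold an enzyme back. DNA from cat faeces, for example, can bring along enough inhibitors to hide parasites from PCR. In untreated citrated plasma, small solutes lower measured hydrolysis by a third or more, even at the bottom of my range.

For that to happen, though, the solutes have to reach the vessel. Diafiltration has already washed them out, and nothing was added afterwards. Dialysis would only repeat the supplier's work.

I will dissolve the powder in water at 20 g/L protein, dilute portions to 10 and 5 g/L, and adjust each to pH 9. These get 0.8, 0.4 and 0.2 g/L of enzyme respectively, and I can compare their hydrolysis directly.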